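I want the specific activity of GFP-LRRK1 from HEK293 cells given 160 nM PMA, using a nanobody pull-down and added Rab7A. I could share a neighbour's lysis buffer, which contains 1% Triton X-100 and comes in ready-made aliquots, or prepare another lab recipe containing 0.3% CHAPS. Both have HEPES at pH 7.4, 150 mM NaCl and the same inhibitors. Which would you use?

The recipes differ in what dissolves the membranes, and your enzyme must go through that treatment before you measure it. Solubilising a protein and preserving its function are separate achievements, so two buffers with equal yields can give unequal rates. Any damage during lysis would lower your Rab7A signal while leaving the LRRK1 band intact, and you would understate what the stimulated kinase can do.

Make the CHAPS buffer. LRRK1 comes down in similar amounts from both, but has low activity after 1% Triton, for reasons still unproven. With 0.3% CHAPS, as with 1% digitonin, it behaves more like recombinant enzyme. Use about 0.5 mL per 10 cm dish for 10–20 minutes on ice, avoid Triton in the washes, and include a recombinant benchmark. Borrow your neighbour's aliquots when you just want to blot cellular phospho-Rab7A, because CHAPS brings out only half as much.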